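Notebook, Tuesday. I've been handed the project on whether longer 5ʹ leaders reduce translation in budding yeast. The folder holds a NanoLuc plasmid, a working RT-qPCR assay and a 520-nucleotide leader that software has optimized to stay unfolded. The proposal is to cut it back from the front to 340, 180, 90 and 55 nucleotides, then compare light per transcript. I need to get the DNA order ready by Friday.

Sequences optimized against pairing can be loaded with C-rich motifs reported to repress yeast initiation, and longer pieces carry more. I could mistake that dose for a length effect. I'll rebuild without them, junctions included. Banning adjacent cytosines removes both suspects, though that shortcut is untested. I'll also freeze the first 45 nucleotides and start context, adding length between them, since cap-end changes may affect recruitment. My tentative expectation is a loss of about half. If it's far greater, I'll swap suspect segments at unchanged length before blaming scanning.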